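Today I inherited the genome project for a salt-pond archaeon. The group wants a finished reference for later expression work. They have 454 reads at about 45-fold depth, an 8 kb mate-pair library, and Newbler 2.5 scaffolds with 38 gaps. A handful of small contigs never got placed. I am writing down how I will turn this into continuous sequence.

A rushed version would have duplicated bases at its joins and bits of DNA in the wrong places. Newbler contigs can share hundreds of bases, and a collapsed repeat may carry a tail from just one of its locations. Allowing only perfect end overlaps would not save me, since that tail would disqualify the repeat everywhere else.

I will start by running BLASTN on the kilobase facing each gap, against every contig in both directions. Over 95% identity and E under 1e-10 are reasonable starting guesses, applied to the aligned portion only. If a hit is oriented properly and carries on into the gap, I keep it even with an unmatched repeat tail. Dividing its depth by 45 gives me its approximate copy number. I have no established limit for tail length, so I need to look at each one. A tail matching another gap's flank would reassure me.

From each new contig I search again until I reach the far side, using repeats as often as needed. Then comes the edit that matters most. I align the path, cut away conflicting repeat tails, and keep the unique flank's bases. Only afterwards do I make a consensus, with each overlap represented once.

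If the flanks also fit together without the element, I test the version containing it first, because a target-site duplication can fake a direct join that mapping will not expose.

Next I compare lengths with the mate-pair estimates. If I am one repeat short, I link two copies with 50 Ns and seek correctly spaced pairs across them, though that only establishes a tandem somewhere. If I run long, clipped reads supporting an empty site could reveal a strain without the insertion. Similar contigs with partial depth stay separate as variants, since I cannot assign strains from these data.

Last, I remap the pairs, recheck joins under roughly fivefold coverage, and polish repeat interiors with 8 kb pairs anchored in unique sequence. I should budget PCR for ribosomal operons, long runs of short repeats and anything never sequenced.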